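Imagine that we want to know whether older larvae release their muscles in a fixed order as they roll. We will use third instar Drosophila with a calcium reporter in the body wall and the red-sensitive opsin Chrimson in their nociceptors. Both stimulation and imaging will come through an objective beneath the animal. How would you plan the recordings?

Most of you would start filming and expect half the rolls to show relaxation. But second instars with nociceptor ChR2, lit from below at 488 nm in water-filled agarose wells, show contraction about four times in five, even with rolling directions evenly split. Whether our older animals and different opsin behave that way is an open question.

So score the phase in about twenty rolls. If it's balanced, carry on. If relaxation is rare, see whether stimulating from above reverses the imbalance, remembering that imaging light can excite the opsin too. Failing that, gather more rolls. Six per relaxing view is only a planning guess, and you'll need many more larvae. If that's too expensive, try driving the downstream Goro neurons and recount. Some rolling pathways skip them, and although you get both orientations, I can't promise more relaxation.

Why would one phase dominate? We don't know. Larvae roll toward nociceptive input, so perhaps the lit side is driven harder. But that side also faces down against the glass, so gravity or touch might be responsible.

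Run the pilot, then, and adopt a change only if it raises the relaxing share.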